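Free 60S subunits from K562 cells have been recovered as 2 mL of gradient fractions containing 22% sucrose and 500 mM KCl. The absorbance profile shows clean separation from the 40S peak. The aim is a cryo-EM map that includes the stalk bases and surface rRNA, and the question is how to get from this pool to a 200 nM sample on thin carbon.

Keep about 12% sucrose while concentrating and about 1.2% on the grid. The reason lies in how a map forms. Averaging reinforces whatever is alike among particles and erases whatever differs. Washing away sucrose gains contrast, but can make free subunits aggregate and disorder their surfaces, even on carbon. The cores may still average to 2 Å while damaged rRNA vanishes, just as mobile rRNA would.

Now work backwards. A final tenfold dilution into sucrose-free buffer must give 200 nM and 1.2%, so the stock needs 2 µM subunits and 12% sucrose. Ultrafiltration leaves small-solute concentrations essentially unchanged, so set those beforehand. Mixing one volume of pool with five of diluent gives target = (pool + 5 × diluent)/6, hence diluent = (6 × target − pool)/5. For 12% sucrose and 100 mM KCl, add 10 mL of buffer containing 10% sucrose and 20 mM KCl, then concentrate.

These targets are provisional. If surface density is weak, repeat with more sucrose and compare equal particle sets at 6 Å before inferring motion.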